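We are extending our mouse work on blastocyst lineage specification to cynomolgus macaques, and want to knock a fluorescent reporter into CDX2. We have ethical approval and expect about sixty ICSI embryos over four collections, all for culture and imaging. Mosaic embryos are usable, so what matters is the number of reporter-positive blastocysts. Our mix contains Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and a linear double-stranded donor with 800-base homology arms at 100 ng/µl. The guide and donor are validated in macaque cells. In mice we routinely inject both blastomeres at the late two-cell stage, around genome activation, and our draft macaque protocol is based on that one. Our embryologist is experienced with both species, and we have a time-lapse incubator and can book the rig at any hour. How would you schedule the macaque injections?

The late two-cell stage is useful in mice because it combines an unusually long G2 phase, when homology-directed repair is available, with major genome activation. In macaques, major activation comes later, around the eight-cell stage, and you cannot count on the same extended G2 at two cells. Copying the mouse timing would give you embryos that look right under the microscope without the biology that justified waiting.

Should you follow genome activation to eight cells, then? Since mosaics are usable, that has some appeal. But you would have to inject many small blastomeres dividing out of step, or inject a few and leave much of the future trophectoderm untreated. It is also uncertain that activation itself improves integration, separately from the long mouse cell cycle. With about fifteen embryos per collection, and only a fraction reaching blastocyst, you would be risking survival for a speculative gain. Splitting sixty among several timings would probably leave too few positives to identify a winner.

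The zygote needs just one injection, and its contents pass to every descendant. Cas9 mRNA is translated by maternal machinery, and repair proteins are maternally supplied, so neither has to wait for embryonic transcription. Delivery as the pronuclei appear should put Cas9 and donor in place during the first S and G2 phases, with further chances during cleavage. A linear donor with 800-base arms is a reasonable substrate then, and your validation makes a species mismatch in the reagents unlikely. Early cutting could disrupt the other CDX2 allele in more cells, but I would accept that for the wider delivery.

I would therefore inject zygotes once two pronuclei are visible, provisionally booking eight to twelve hours after ICSI and letting the time-lapse images set the hour. I am fairly confident of that choice, though much less so of the yield. Keep two or three embryos from the first collection uninjected to flag gross toxicity, and score the reporter in expanded blastocysts, around days seven to eight.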